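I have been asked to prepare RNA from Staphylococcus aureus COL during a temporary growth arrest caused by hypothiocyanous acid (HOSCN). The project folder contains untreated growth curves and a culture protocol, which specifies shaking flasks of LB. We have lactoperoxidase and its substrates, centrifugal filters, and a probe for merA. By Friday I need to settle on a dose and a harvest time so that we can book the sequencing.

Can I reach an effective dose at all? Enzymatically made HOSCN is dilute, which becomes a problem when someone picks RPMI to keep broth thiols from consuming the oxidant. COL is actually less sensitive in supplemented RPMI, where even 250 µM does little to growth. Our protocol uses LB, though, where about 135–250 µM should give a recoverable pause of one to two hours. I have no reason to change or compare media, so an ordinary titration will do.

First, I will generate fresh HOSCN and filter out the lactoperoxidase. I will measure the stock by its bleaching of 2-nitro-5-thiobenzoate. In a 1 cm cuvette, the molarity is ΔA412 × dilution factor / (2 × 14,150).

I need three independent LB cultures ready at an OD540 of 0.5. The cells detoxify HOSCN, so I must use that same density on harvest day. I will split each culture and give single doses of about 0, 95, 135, 175, and 250 µM, topping up with buffer so that every flask is diluted equally.

Then I will read the OD for about four hours. If I stopped at two, I could mistake a long pause for permanent arrest. I want a dose whose delay clearly outlasts my sampling time and ends in normal growth. My working choice is 175 µM with harvest at 30 minutes, subject to my own curves.

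Two checks remain. I will plate for viable counts before treatment and at harvest, because survivors of partial killing can also produce a recovering curve. If the counts fall, I will lower the dose. I will also probe a Northern blot for merA, the HOSCN reductase gene, looking for induction of roughly 30-fold. Once both checks pass, I can book the run and keep the culture protocol as written.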